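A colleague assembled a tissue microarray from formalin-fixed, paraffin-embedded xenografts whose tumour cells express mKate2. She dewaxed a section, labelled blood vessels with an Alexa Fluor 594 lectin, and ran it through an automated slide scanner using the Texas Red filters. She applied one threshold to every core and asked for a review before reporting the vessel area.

Her vessel area may include tumour cells. Native mKate2 fluorescence can survive formalin, paraffin and dewaxing without antibodies or antigen retrieval, and Texas Red filters collect it alongside Alexa Fluor 594. Abundant tumour cells could inflate the area severalfold.

She should scan a dewaxed, DAPI-only section beside matched reporter-negative tumour at identical settings. Extra red signal filling the tumour cells indicates surviving reporter. If it appears, she should stain a fresh section with Alexa Fluor 647 lectin, after checking that channel for bleed-through. A higher threshold cannot separate similarly bright signals.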